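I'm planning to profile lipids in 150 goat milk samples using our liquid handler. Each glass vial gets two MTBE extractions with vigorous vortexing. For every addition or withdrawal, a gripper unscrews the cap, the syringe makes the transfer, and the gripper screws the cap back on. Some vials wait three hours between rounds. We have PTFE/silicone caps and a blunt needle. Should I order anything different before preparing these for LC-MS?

You can go ahead with what you have. The setup that needs different supplies is one in which a needle repeatedly passes through the septum. That fractures the PTFE, so vortexed MTBE reaches the silicone and extracts polysiloxanes. The remedy there is a plain PTFE disc, with a conical side-port needle to avoid coring it.

Your gripper removes the cap for every transfer. The facing is therefore never punctured, and the MTBE splashes against intact PTFE. Your blunt needle has nothing to core, either. Meanwhile, the silicone cushion helps the cap seal each time it is tightened, which is useful during a three-hour wait with a volatile solvent.

Fit new caps with the PTFE toward the liquid, and confirm that the gripper tightens them enough to prevent leaks. Add labeled internal standards to the milk, perform both extractions, and keep waiting vials cool. Include ordinary process blanks and pooled milk controls in each batch. Once recovery, linearity, precision, and carryover meet your requirements, run the 150 samples.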